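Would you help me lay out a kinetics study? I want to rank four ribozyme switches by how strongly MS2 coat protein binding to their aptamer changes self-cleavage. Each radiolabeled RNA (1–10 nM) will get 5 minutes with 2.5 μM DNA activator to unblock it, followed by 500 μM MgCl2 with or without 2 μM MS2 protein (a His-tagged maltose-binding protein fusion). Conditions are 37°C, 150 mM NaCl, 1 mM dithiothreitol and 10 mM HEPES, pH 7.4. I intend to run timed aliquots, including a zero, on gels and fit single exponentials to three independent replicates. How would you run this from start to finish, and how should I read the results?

If I imagine clean fits giving the wrong ranking, my first suspect is something that arrives with the protein, which neither the zero nor the protein-free reaction would reveal. The protein is in at least 200-fold excess, but 2 μM cannot appreciably deplete 500 μM magnesium, and 150 mM salt weakens nonspecific RNA binding. A shared effect would also tend to preserve the ranking. Storage buffer could matter if it delivered roughly 100 μM EDTA, but buffer exchange removes that, and nuclease would show as smearing. I think distortion is unlikely, and a ribozyme with a nonbinding aptamer would check it.

My other suspect is cleavage outrunning binding, since protein and magnesium arrive together. At a rough association rate of a million per molar per second or more, binding takes under a second. Cleavage at this magnesium concentration probably takes tens of seconds to minutes, so that lag should be negligible.

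I would therefore run it as planned. I would purify the blocked RNAs, exchange the protein into reaction buffer, and prewarm everything to 37°C. After five minutes with activator, I would take the zero, split the RNA, and start with magnesium plus either protein or matched buffer. I would quench aliquots in cold formamide with excess EDTA at about 10, 20 and 40 seconds and 1, 2, 5, 10, 30 and 60 minutes, extending slow reactions until they level off. After denaturing gels and phosphorimaging, I would fit the cleaved fraction in each lane to F(t) = F0 + (Fmax − F0)(1 − exp(−kt)).

I would rank the switches by fold change in k, reporting direction and both absolute rates. A ratio of k without protein to k with protein above one means that binding inhibits cleavage, and below one means that it promotes cleavage. I would report plateau changes separately, since they suggest a changed active fraction, and treat ratios indistinguishable within error as ties.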